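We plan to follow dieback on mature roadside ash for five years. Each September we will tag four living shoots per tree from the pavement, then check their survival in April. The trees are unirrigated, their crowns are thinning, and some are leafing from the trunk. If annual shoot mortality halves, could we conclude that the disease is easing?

You will be choosing afresh each year from whatever is within reach. If the mixture on offer changes, your trend will lean toward the newcomers. Pooled lung-function references probably suffer from this: ancestry groups contribute unequally at different ages, so a changing population gets read as an effect of ageing.

Here, trunk sprouts may gradually replace branch shoots. On saplings, very vigorous shoots with more than 20 leaves, usually collar sprouts, can show much less necrosis and mortality despite their sick hosts. The evidence is limited and the cause unknown, so I can only suspect this of trunk sprouts. If it holds, mortality could halve while the trees decline.

Record origin, leaf count and crown dieback annually. Analyse shoots above 20 leaves separately, and claim improvement only if mortality also falls among ordinary shoots on trees sampled throughout.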